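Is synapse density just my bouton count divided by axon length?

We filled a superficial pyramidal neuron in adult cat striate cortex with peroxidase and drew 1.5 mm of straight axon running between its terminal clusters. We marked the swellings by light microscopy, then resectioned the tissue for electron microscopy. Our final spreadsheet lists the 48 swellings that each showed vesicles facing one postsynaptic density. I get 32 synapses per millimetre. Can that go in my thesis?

Yes, 48 divided by 1.5 mm gives 32 synapses per millimetre, and that is the figure to report.

What settles it is how a swelling got into your spreadsheet. On the straight stretches between clusters, nearly half of the swellings visible by light microscopy contain mitochondria but lack vesicles and form no synapse. Someone working from the drawing alone would therefore multiply the count by about 0.55, while leaving cluster counts essentially unchanged. You required vesicles and a postsynaptic density, so the nonsynaptic swellings are already gone. Applying that factor now would discard almost half of your real synapses.

In your methods, give the size threshold for marking a swelling, your ultrastructural criteria, and whether the length was adjusted for shrinkage. Say that the density describes the axon between clusters in this one cell, since boutons are more closely spaced within clusters. It also helps to label the column as verified synaptic boutons, so that nobody reusing your data mistakes it for a raw count and scales it down.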